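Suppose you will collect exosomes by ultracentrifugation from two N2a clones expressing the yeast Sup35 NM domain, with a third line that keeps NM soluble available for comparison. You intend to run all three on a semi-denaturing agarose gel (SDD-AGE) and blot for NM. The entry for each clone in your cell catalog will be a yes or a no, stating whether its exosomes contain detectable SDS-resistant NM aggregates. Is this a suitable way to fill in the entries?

Run SDD-AGE as planned, and score each preparation for high-molecular-weight NM. The choice follows from how the signal forms.

The sample first meets SDS, which opens vesicles and takes apart assemblies that cannot withstand it. The surviving polymers move slowly through the large pores of the agarose, while monomer runs ahead. The antibody then shows where NM ended up. A slow-moving smear that is absent from the soluble control therefore reports SDS-resistant aggregates.

Trouble arises when matching smears are taken to mean that two preparations are equivalent. Sup35 NM exosomes from N2a cells can look alike on this gel yet differ markedly in small oligomers after glutaraldehyde cross-linking and SDS-PAGE. Fragile oligomers missed by SDD-AGE are one possible explanation, and uneven cross-linking is another. A claim of equivalence would call for that extra comparison, alongside soluble-only exosomes.

Your catalog, however, asks only whether SDS-resistant aggregates are present. Under either explanation, the answer stays the same, because resistance to SDS is the very property that the gel tests. The usual procedure is all you need:

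1. Pellet the exosomes from all three lines in the same way, and resuspend them in equal volumes.
2. Check their NM content on an ordinary blot, so that you can load comparable, readily detectable amounts.
3. Add your usual SDS sample buffer and incubate at room temperature without boiling.
4. Load the samples on an SDS-containing agarose gel, with the soluble-only preparation and a known aggregate-positive lysate beside them.
5. Run the gel, transfer the protein to a membrane and probe for NM.
6. Confirm that the positive control gives a high-molecular-weight smear and that the soluble control does not.

Enter yes for each clone whose exosomes give that smear, and no for each whose exosomes show only monomer.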